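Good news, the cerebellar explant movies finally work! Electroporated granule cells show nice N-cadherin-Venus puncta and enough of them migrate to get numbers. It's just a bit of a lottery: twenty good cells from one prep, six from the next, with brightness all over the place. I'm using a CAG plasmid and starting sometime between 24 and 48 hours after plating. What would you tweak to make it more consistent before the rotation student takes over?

I'd fix the timing first, since CAG expression and migration both change considerably between 24 and 48 hours.

1. Choose a two-hour starting window based on your best movies, or compare 24, 36 and 48 hours in one prep.
2. Aliquot one endotoxin-free maxiprep, and fix the DNA concentration, pulse settings and electrode position.
3. Standardize pup age, cerebellar region, explant size (around 300 to 400 µm) and coating, and plate spare explants.
4. Keep imaging settings constant and define an acceptable brightness range, since plasmid uptake always varies and excess full-length N-cadherin can arrest granule cells. If many cells are too bright, halve the reporter DNA and make up the difference with empty vector.
5. If brighter cells still stall, delete extracellular repeats EC2 to EC4 and replace the tail with Venus (keeping it risks a dominant negative). This should follow native cadherin passively, but recheck speed and localization under CAG.

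Have the student run one prep alongside you, with example images of cells to keep and reject.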